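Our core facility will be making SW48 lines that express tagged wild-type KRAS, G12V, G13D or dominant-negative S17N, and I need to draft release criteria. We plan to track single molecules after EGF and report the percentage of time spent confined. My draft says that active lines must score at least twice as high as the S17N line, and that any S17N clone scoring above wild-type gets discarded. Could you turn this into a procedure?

Find out where S17N actually falls before you write any limit around it. In EGF-stimulated SW48 cells, this inactive mutant is confined more than wild-type or oncogenic KRAS. Your draft could therefore fail good active lines and throw away correct S17N clones. The outcome is not uniform across laboratories, so base the criteria on a qualification run in your facility.

1. Verify each construct by sequencing, and choose cells with matched expression.

2. Remove serum for 1 hour. Track S17N, wild-type and G12V side by side, in about 20 cells each, before and 3.5 minutes after adding 10 nM EGF.

3. Using identical analysis settings, divide confined time by total tracked time for each cell.

4. Compare S17N with starved, unstimulated wild-type. If it is clearly higher, drop it as the baseline. Its tight hold on the often-trapped exchange factor SOS1 may be the reason, but the baseline would be too high whatever produced it.

5. In that event, use starved, unstimulated wild-type as the low reference. You can also use starved wild-type treated with 100 nM cetuximab, added 12 hours before imaging and kept present throughout. Both give low activity and low confinement, which makes them serviceable without showing that they beat inactive mutants in general.

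6. Measure activity in each line by a pull-down for GTP-bound KRAS, with and without EGF.

7. Repeat on separate days, and derive numerical limits from your own variation in place of the twofold rule. Confinement broadly follows activation among wild-type and oncogenic KRAS, so it can support release of those lines.

Release wild-type lines when EGF raises both confinement and GTP loading, and oncogenic lines when both exceed the qualified low reference. Release S17N lines on correct sequence, matched expression and low GTP loading, even when their confinement is high.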